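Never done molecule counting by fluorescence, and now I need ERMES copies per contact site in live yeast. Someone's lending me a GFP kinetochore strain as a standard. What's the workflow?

You image both strains identically and scale ERMES spot brightness to the kinetochore's known copy number. First ask which protein and GFP variant the standard carries. Tag your ERMES subunit with that same GFP at its own locus, as the only copy, and check growth on glycerol and mitochondrial shape. Mdm34 or Mdm12 is a sensible start. If you need Mmm1, measure only spots on mitochondria, since tagged Mmm1 can also form puncta elsewhere without its ERMES partners.

The reference is one anaphase cluster of 16 kinetochores. Commonly used values for Ndc80 or Nuf2 run from about 130 to 300 copies per cluster, depending on the calibration, so state which you adopt. Cse4 is dimmer and its count is disputed, so I'd prefer either of those two.

Grow both strains to mid-log phase at the same temperature in low-fluorescence synthetic medium. Mix them on a concanavalin A coated coverslip, with a red mitochondrial marker identifying the ERMES cells. Using a 100x high-NA objective, take whole-cell stacks at 200 nm steps, starting around 100 ms per plane with no saturated pixels. Focus in transmitted light and image each field only once, since browsing in GFP bleaches what you want to count. Also collect dark frames, a flat-field image and untagged cells.

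After correcting the images, measure integrated intensity in each spot's best plane and subtract local background. Use the same aperture for both strains, roughly 0.6 to 0.8 µm across, and avoid deconvolved data and max projections. Exclude overlapping spots and compare similar depths, because signal falls with distance from the coverslip. If ERMES spots are visibly larger than the standard, integrate both in 3D. Aim for at least 100 spots per strain on each of three days.

Copies per site equals ERMES intensity divided by that day's mean cluster intensity, multiplied by the standard's copy number. Report the distribution as copies of the tagged subunit per punctum, since subunits may differ in abundance and one punctum can hide several contacts. If absolute accuracy matters, cross-check against a second standard, such as GFP nanocages of defined size.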